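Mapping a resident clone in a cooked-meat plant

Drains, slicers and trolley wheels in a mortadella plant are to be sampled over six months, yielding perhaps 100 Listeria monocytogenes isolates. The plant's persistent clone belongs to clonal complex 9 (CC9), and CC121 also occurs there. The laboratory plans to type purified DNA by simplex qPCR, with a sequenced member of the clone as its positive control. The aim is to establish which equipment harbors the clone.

A clonal complex is defined by seven housekeeping genes, whereas the CC9 assay detects an accessory gene, lmo1118. Near-identical members of a meat-plant CC9 clone can differ in whether they carry it, and those without it test negative even when the control amplifies. In an affected clone, discarding negatives can lose roughly a tenth to a third of the isolates. Exclusion therefore requires a positive identification as something else.

Run duplicate 10 μL reactions, each with 1 μL of DNA at 5–15 ng/μL. Accept only clear positives, taking Ct < 18 as the starting local cutoff. This largely prevents the wrong-complex calls that can pass the published limit of Ct ≤ 25.

Test for CC9 first, then carry negative and intermediate isolates into the CC121 assay. Check the remainder with prs/plcA species qPCR and sequence those still unidentified. Assign their complexes by multilocus sequence typing (MLST), and assess their relatedness to the resident clone by whole-genome MLST.

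Keep each drain, slicer and trolley on the candidate list until clear positives or genomes place all its isolates elsewhere.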